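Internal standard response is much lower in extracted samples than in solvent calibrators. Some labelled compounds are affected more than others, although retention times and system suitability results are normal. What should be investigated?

Ion suppression is likeliest, followed by extraction loss. To separate them, compare equivalent amounts of internal standard in solvent, blank matrix spiked after extraction, and blank matrix spiked before.

If the post-extraction spike is low against solvent, you have suppression. Dilute fivefold or inject less, then improve cleanup or shift the gradient if needed. Post-column infusion shows which regions to avoid.

If only the pre-extraction spike is low, analyse the load, wash and a second elution, then adjust pH or solvent strength at the failing step. If those are empty, check for evaporation losses or incomplete redissolution.

Also confirm that samples and calibrators have the same nominal final internal standard concentration. Lower response is acceptable when each analyte has its own coeluting label and matrix QCs pass at the quantitation limit.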